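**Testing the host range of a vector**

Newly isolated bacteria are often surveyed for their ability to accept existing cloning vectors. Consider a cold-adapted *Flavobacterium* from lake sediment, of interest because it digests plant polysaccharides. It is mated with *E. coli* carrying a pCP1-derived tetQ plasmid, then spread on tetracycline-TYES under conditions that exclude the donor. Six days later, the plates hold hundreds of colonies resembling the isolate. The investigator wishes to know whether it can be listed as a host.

A host-range claim requires evidence that growth depends on the plasmid. In the related *F. psychrophilum*, this medium can yield hundreds of recipient colonies by days 6–7 even after mating with an empty donor. Whether a new isolate behaves likewise is unknown, so the count alone establishes nothing.

Repeat the mating in parallel with the donor strain lacking the vector, using equal cell numbers, one batch of plates and the same incubation. Examine both daily. Take candidates while the control shows no growth, restreak them beside the original isolate and recover the plasmid by extraction. Direct PCR from the mating plate can mislead by amplifying residual donor DNA.

If the two matings give comparable counts, change the marker. In *F. psychrophilum*, replacing the tetQ coding sequence with aac(6′)-aph(2″) allows clean selection in about 3–4 days on 10 µg/mL gentamicin. Another species needs its own susceptibility check, since many flavobacteria naturally resist aminoglycosides. If the control stays bare and the candidates contain the vector, tetracycline is suitable and the isolate qualifies as a host.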